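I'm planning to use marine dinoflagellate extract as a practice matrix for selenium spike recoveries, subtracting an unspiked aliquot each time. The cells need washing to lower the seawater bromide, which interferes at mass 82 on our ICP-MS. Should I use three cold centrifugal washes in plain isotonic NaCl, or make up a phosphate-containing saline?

Washing algae before selenium analysis does raise the question of what stays on their outsides. Anything that binds there can outlast rinsing and be counted with the contents. Selenite behaves this way, which is why measurements of intracellular selenite read high after plain saline and call for phosphate.

That problem needs a solute that holds on to the surface through the wash, though, and the one you want to remove is bromide. Seawater bromide is carried over in the liquid between cells, and has little tendency to bind in a large excess of chloride. Diluting trapped medium is exactly what plain saline does well.

Take your first option. Resuspend the pellet fully in cold 0.6 M NaCl, spin, and draw off the supernatant, three times in all. Then extract and spike as planned.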